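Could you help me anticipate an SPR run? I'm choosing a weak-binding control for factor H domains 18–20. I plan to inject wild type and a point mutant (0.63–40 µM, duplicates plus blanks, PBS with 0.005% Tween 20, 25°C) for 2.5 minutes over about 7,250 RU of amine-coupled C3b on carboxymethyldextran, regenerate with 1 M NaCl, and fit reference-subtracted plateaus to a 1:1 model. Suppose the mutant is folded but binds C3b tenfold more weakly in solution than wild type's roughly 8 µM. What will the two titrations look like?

I'll start with what SPR sees, which is mass near the surface. The fragment is roughly 21 kDa and C3b roughly 176 kDa, so one site per C3b gives a ceiling of about 860 RU.

Could random amine coupling distort the comparison? It will obscure some sites, but those are lost to both variants, lowering capacity without changing the affinity ratio. Erasing a tenfold difference would require a large population of altered C3b that still binds but no longer senses the mutation. With attachment spread over many lysines, that seems unlikely.

What would I see if the mutant didn't bind C3b at all? At 40 µM, or roughly 0.8 mg/mL, the protein itself gives a bulk shift of roughly 150 RU, and basic domain 20 might associate weakly with the carboxylated dextran. Physiological salt limits that association, and reference subtraction should remove most of both signals. I'd expect a small, nearly linear residual, well short of the roughly 200 RU needed to make the mutant resemble wild type. It could bias the mutant's fit, though, so I'd match buffers and inspect the raw reference trace.

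I therefore expect two clearly separated titrations, both with nearly square sensorgrams that plateau within seconds and fall quickly to baseline. Wild type should rise from about 7% occupancy at 0.63 µM to 83% at 40 µM, bending visibly and fitting near 8 µM. The mutant should rise almost linearly from under 1% to about 33%. If roughly half the C3b is active, the top responses would be about 360 and 140 RU, with the gap narrowing from ninefold at the bottom to 2.5-fold at the top. The mutant should serve as a weak-binding control, although its Kd of about 80 µM lies beyond the series, so I'd fit it using the wild-type Rmax and report it as approximate.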